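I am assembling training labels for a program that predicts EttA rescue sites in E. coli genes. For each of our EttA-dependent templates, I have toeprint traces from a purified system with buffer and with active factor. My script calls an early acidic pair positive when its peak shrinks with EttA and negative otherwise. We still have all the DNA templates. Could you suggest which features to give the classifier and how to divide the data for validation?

Repair the negative labels before choosing features. Your script recognises only stable stalls. Where an acidic peptide destabilises the ribosome, it probably drops off and leaves no peak, so your classifier would learn to reject real rescue sites.

1. Relabel pairs with no buffer peak as unresolved.
2. Make a matched template for each, substituting asparagine or glutamine for the acidic residues.
3. Toeprint both versions with buffer, active EttA and EttA-EQ2, initially at 5 µM. This hydrolysis-defective mutant locks onto ribosomes with a vacant E site. It gives an initiation peak but can also catch ribosomes that reach the motif. Titrate downward if initiation is all you see.
4. Use ladders, ribosome-free reactions and a thiostrepton start marker to assign peaks, placing the P site about 15–16 nucleotides upstream.
5. Call a candidate when neutralisation abolishes its peak under the same treatment, even if active EttA leaves a weaker peak there.

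Support for trapping is qualitative and narrow, and some acidic pairs need no EttA. Confirm both classes with reporter point mutants, then train.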